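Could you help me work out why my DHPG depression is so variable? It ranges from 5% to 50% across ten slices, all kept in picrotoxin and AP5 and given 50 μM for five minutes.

My best bet is uneven DHPG exposure, since five minutes leaves little margin for slow bath exchange. Fix the flow at 2 to 3 mL/min, hold temperature steady and use fresh aliquots. Check the isomer too, because 50 μM racemic DHPG contains only 25 μM active drug.

Next come slice health and baseline drift. Match animal ages, allow two hours' recovery and require 20 stable baseline minutes. If this is CA1, cut off CA3 to limit bursting in picrotoxin.

To distinguish these, plot acute against late depression for your ten slices. If both are small together, suspect exposure. If only the late phase varies, check baseline slope and fibre volley or access stability.

Failing that, try 100 μM (S)-DHPG for ten minutes, though some scatter will remain.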